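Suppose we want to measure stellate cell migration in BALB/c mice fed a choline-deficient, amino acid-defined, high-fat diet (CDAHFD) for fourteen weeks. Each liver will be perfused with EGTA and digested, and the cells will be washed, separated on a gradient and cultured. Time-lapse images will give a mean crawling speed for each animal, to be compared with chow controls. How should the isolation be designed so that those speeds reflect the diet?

Begin with what reaches the dish. Isolation keeps cells alive and includes no step that sterilizes them. Any live bacteria traveling with them arrive in warm medium, where they can multiply and alter or kill the culture.

Sterile technique is enough for healthy chow livers. With CDAHFD livers, the same technique consistently gives contaminated preparations when antibiotics are absent. This is known in male C57BL/6 mice from one supplier, in one facility and on one formulation. For BALB/c mice it is a risk to anticipate, though not an established result.

Why does it happen? CDAHFD livers hold more bacterial DNA than chow livers, so gut bacteria may reach the organ before isolation. Alternatively, that DNA may belong to dead organisms, with live ones entering during the procedure, which uses more enzyme for these livers. The matter is unsettled, and liver 16S qPCR cannot separate the two explanations.

We can act without choosing between them. Either route puts bacteria in the suspension during processing, which leads to these steps.

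1. Limit entry by filter-sterilizing the enzyme solution and sterilizing the perfusion line.
2. Perform the first perfusion, with EGTA, without antibiotics.
3. Make the main change by putting penicillin at 200 U/mL, streptomycin at 200 µg/mL and gentamicin at 70 µg/mL into the digestion, wash and gradient buffers, plus any used for staining or sorting. This reduces contamination, although the need for it in each individual buffer is not established.
4. Treat chow controls identically. Any effect of the drugs on movement would otherwise be mixed up with diet.
5. Search the final suspension for bacteria and check the dishes daily, because some may survive.

An unexplained source does not alter these steps, and a lost preparation costs fourteen weeks. Use the supplemented buffers from the first BALB/c mouse onward.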